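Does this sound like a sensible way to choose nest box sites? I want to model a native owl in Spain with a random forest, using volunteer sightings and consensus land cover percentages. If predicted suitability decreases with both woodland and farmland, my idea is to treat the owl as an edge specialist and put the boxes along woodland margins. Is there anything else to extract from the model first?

Your percentages are consensus scores, and those reflect agreement among source maps as well as cover. A cell can score low for both woodland and farmland because the maps conflict, without containing any margin.

In MaxEnt models of Southeast Asian invasive herbs and shrubs, suitability mostly drops as contrasting class scores climb. That is known only from looking over curves and maps built on one product. Whether it carries over to owls, Spain or random forests is unsettled, so presume neither outcome. Checking needs no new data.

Look at the marginal curves for your influential classes and see whether unlike ones all decline. Then exclude open water, make a raster of each cell's maximum class score, and put it beside your prediction. Judge by eye whether the suitable cells bunch where that maximum is low.

If they do, describe them as having uncertain or mixed cover, which could include real mosaics. In that event, drop the edge specialist label and choose box sites from field evidence of where the owls hunt and nest.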